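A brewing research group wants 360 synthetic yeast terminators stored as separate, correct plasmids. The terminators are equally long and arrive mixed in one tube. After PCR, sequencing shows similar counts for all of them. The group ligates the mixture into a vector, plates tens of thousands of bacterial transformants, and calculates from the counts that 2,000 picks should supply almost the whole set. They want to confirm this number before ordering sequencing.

1. How far should they trust the calculation?

It is a best case. Cloning can redistribute abundances, sometimes costing tens of percentage points of coverage, although no dependable correction factor exists.

2. What should replace it?

They should sequence a scrape of far more than 2,000 colonies, sparing other plates, then average 1 − (1 − u·p·q)^2000 across all 360 terminators. Here p is scraped frequency (zero when missing), and test clones give the pure, readable fraction u and flawless fraction q.

3. Would doubling the picks fix a low plateau?

It would mostly repeat common terminators. Depleted ones need recloning or resynthesis.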